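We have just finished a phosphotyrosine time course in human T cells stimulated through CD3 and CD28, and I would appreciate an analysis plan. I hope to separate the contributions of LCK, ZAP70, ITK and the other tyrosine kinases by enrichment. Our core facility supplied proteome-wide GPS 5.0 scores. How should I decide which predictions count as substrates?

Most people would choose the 4% false-positive cutoff, expecting cleaner separation. With GPS tyrosine models, it produces more overlap than 15% and blurs even distantly related kinases.

Begin at 15% using known phosphosites, then try 9% and 4%. Tally kinases whose Jaccard index (intersection over union) with another is roughly 0.5 or higher. Keep the lowest tally that leaves enough sites. Well-studied sites might dominate the top scores, although this is unconfirmed, so check whether widely catalogued sites collect more kinases at 4%. Make this choice afresh for each predictor and kinase class.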